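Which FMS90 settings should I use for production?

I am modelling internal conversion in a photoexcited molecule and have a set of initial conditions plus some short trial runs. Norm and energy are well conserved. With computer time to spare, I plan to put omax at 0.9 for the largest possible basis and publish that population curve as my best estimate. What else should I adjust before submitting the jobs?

That curve could show your molecule staying excited too long, and you would be presenting it as your best converged result. Conservation checks would give no warning, since a basis with missing functions can still conserve norm and energy.

FMS90 uses omax twice. At the spawning point it requires |S(parent, child)| > omax, where S is the overlap. After propagating the child back to the start of spawning mode, it requires |S(child, existing)| < omax. At 0.9, useful children can fail the first condition, and at 0.1 they can fail the second. Either way, population loses routes to the lower state.

I would proceed in this order.

1. Take your production value from 0.4 to 0.6. Regard slower decay at the extremes as a likely artifact, and leave it out of your error bars.
2. Run 0.4, 0.5 and 0.6 with identical initial conditions. Should the populations disagree, count the accepted spawns and find which condition rejected the rest. With source access, you can vary the two conditions independently.
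3. Spend most of your spare time on csthresh, which can affect populations far more than omax. Do a few pilot runs with a low threshold, plot the nonadiabatic coupling magnitude, and choose a value that starts spawning as each peak begins. This parameter does converge as you lower it.
4. Hold poptospawn at 0.01 or less. Above roughly 0.1, it can strand population on functions that are no longer permitted to spawn.
5. Retain the standard optimized Gaussian widths, which also matter more than omax. The time step, regularization threshold and overlap screening threshold have little influence near their defaults.

The omax window is a rule of thumb with a narrow evidence base, and it need not carry over to codes with two separate thresholds. Agreement among your runs establishes only stability, so check against exact quantum dynamics if you can afford it.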